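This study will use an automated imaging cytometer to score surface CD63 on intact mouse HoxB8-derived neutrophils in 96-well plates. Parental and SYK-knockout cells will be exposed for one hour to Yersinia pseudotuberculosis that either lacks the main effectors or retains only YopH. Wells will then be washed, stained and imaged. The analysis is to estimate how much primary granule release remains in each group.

The wash discards the released cargo needed to check the images. In these cells, YopH can leave about half the usual CD63-positive fraction while blocking myeloperoxidase (MPO) release. Imaging the same marker does not resolve this disagreement, which rests on assays run separately at different doses.

**Sampling.** We will collect and clear each well's medium before washing, then assay MPO. Both genotypes will have uninfected wells in each of three independent experiments, because SYK loss lowers resting surface CD63.

**Calculation.** Each response will be the infected value minus that genotype's uninfected value. Fold rises will accompany these increases, since a normal fold rise can conceal a smaller response. For each readout, the fraction remaining will be the YopH response divided by the effectorless response.

**Interpretation.** MPO's narrow range could hide some release, so it will not settle a disagreement alone. If the fractions match, we will report the imaging estimate. If they differ beyond replicate variation, we will assay elastase and draw our conclusion from released cargo.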